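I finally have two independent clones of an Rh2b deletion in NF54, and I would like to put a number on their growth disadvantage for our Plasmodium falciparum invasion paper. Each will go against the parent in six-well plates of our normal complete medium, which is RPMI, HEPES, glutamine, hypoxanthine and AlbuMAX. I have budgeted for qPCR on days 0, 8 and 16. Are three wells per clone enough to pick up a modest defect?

Three wells are a reasonable start, but the supplement could matter far more than replication. A ligand defect near the detection limit in AlbuMAX can be close to an order of magnitude larger in human serum. This rests on little beyond EBA-140, so test it directly for Rh2b.

Prepare your base once and finish it two ways, with 0.5% AlbuMAX II or with 10% compatible serum from non-immune donors. If space allows, add a 50:50 blend, since an intermediate cost there would support a supplement effect. Hold the lots constant and share erythrocytes across arms.

Spend four days growing the parent and each clone apart in every medium, to let switching effects fade. Then seed synchronized rings 1:1 in 5 mL at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%.

Collect DNA every second day from day 0 to day 16, because a weak clone could be nearly gone by day 10. Using calibrated, in-range knockout fractions, fit ln[p/(1−p)] = a − s × cycle for each well. Publish s by medium with the cycle-by-medium test, after repeating with different serum and red cells.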